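It is easy to conclude that stimulating a fly's brain has satisfied its need for sleep when it dozes and later stays awake. Yet the supposedly brain-specific genetic tool can also stimulate the nerve cord, which probably causes the later wakefulness.

It is equally easy to conclude that more MPP8 protein on DNA means more of HUSH, the silencing complex that contains it. Yet MPP8 also arrives independently, and can accumulate as HUSH leaves. Both mistakes assign everything marked to one source.

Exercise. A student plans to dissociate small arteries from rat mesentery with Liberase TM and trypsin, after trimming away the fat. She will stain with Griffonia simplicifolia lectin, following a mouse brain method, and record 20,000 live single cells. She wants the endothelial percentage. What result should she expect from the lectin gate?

Solution. One marker is defining a cell type in a new organ and species. Such moves introduce populations against which its selectivity may never have been tested. Like the cord neurons or independent MPP8, the arteries' other cells could add signal under the wrong name, making her percentage too high.

No figure can be predicted, but there is a particular suspect. In similarly digested rat brain arterioles, this lectin can label smooth muscle, a little over half of all cells, while sparing CD31-positive endothelium. The cause is unknown, reports conflict, and mesentery needs its own test.

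She should co-stain a pilot for CD31 and, in another colour, the myeloid marker CD11b. If lectin and CD31 separate, she should count endothelium by CD31, then sort the lectin-only cells and test for enrichment of the muscle transcripts Acta2 and Myh11.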